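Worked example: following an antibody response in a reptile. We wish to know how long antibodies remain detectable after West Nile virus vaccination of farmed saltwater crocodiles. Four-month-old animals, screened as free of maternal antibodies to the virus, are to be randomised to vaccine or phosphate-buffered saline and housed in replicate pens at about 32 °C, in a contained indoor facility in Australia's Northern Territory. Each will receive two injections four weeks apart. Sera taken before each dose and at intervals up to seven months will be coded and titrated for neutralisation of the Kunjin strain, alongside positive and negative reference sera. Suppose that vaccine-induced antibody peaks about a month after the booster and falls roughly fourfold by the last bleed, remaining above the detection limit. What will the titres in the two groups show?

A young crocodile in this trial spends almost all its time at about 32 °C, near its preferred body temperature. That matters because an ectotherm's lymphocytes divide and secrete antibody at rates set by its surroundings. On injection and bleeding days it is caught, restrained and perhaps cooled slightly, and its corticosterone rises. These episodes last minutes to hours, whereas the response develops over weeks. Suppression would require prolonged chilling or stress, and antibody already circulating is not lost during a brief wait for sampling.

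The animal also lives in a region where Kunjin virus circulates. An infected mosquito bite could make a control seroconvert or boost a vaccinated animal, exaggerating persistence, and virus could then pass between pen mates through the water. However, mosquitoes would first have to enter a contained indoor facility, and enough animals would have to be infected to shift a group's curve. That is unlikely, and the saline animals, bled on the same schedule, act as sentinels. Maternal antibody has already been screened out and could only decline with age.

At each bleed, then, the crocodile should be carrying only the antibody that its assigned treatment produced. Both groups will be negative before the first dose, and the saline group should remain below the detection limit throughout. Vaccinated animals may have low or undetectable titres at four weeks, will peak at about week eight, and will then fall by about two doubling dilutions while remaining positive. For illustration, a peak of 1:160 would end near 1:40. The conclusion is that vaccine-induced neutralising antibody remains detectable through the last bleed at seven months, with its full duration extending beyond the period observed.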